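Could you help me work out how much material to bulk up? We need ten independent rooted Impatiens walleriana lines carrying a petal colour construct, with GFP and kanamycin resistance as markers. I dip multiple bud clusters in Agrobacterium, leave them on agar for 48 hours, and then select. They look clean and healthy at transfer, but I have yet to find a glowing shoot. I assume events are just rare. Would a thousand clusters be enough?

Extend the co-culture to six days before you scale up. This tissue gives little or nothing after 48 hours, so even a thousand clusters might leave you empty-handed. With six or seven days, something like three in ten may express GFP.

1. Inoculate as before and remove the suspension. Replace the agar with filter paper carrying just 40 µL of inoculation medium, with ten clusters per 100 mm dish. The dryness is what keeps the bacteria from swamping the buds.
2. Hold them for six days at 24°C in the dark, checking for shrivelling and overgrowth. Support for the timing is limited, so pilot three, five, six, seven and nine days with your cultivar, using four plates each, and repeat it.
3. Multiply and elongate shoots with 50 mg/L kanamycin and 250 mg/L carbenicillin, then root with kanamycin at 35 mg/L.
4. Count uniformly fluorescent plants with confirmed integration, allowing one per original cluster.

Divide ten by your confirmed lines per inoculated cluster, then add a margin. Using the fluorescent fraction instead would underestimate the material you need.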